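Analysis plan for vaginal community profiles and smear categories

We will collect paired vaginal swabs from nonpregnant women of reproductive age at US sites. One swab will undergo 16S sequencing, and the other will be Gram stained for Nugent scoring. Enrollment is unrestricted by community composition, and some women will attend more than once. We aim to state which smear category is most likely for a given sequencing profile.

The customary prediction converts taxa to morphotypes and totals their points, but it overshoots for Enterococcus- and Staphylococcus-dominated communities. It gives 4–6 where slides most often score 0–3, because a small Lactobacillus read share does not dependably increase the score.

We will instead assign profiles to fixed reference subtypes, tabulate blinded scores within each, and predict that subtype's commonest category. The Enterococcus and Staphylococcus subtypes will stay separate, each with a starting expectation of 0–3. Since support for these uncommon subtypes is limited, we will check that expectation against our pairs, counting both women and samples.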